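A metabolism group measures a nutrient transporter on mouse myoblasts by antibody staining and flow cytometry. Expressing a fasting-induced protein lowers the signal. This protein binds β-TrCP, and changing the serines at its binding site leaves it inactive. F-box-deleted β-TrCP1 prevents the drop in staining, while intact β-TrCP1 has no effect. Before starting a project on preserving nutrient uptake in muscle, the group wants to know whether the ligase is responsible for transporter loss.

Delete both β-TrCP paralogs, add the receptor back, and compare the normal protein with its serine mutant in each background. The need for this follows from how the signal is generated.

Transporter loss requires some partner to reach the motif. If that partner is β-TrCP, mutation prevents docking and the fragment competes for the site. If it is something else, mutation and competition can act in exactly the same way. Intact receptor could be harmless in either case if it binds only briefly. Thus the observations establish only motif dependence. The explanations diverge when the site is open and the ligase is absent, which leads to this procedure.

1. Deplete each paralog, then both, using independent siRNAs, because either may substitute for the other. Quantify the remaining protein.
2. Verify that a known β-TrCP-dependent event fails in those cells, preferably one using the same motif. Otherwise depletion may be inadequate.
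3. For every condition, compute Q = signal with the fasting-induced protein / signal without it. Depletion alone can shift a surface baseline as much as twofold.
4. Read Q near one as abolished activity, Q near the control-siRNA value as intact activity, and intermediate values as reduced activity. Confirm losses by rescue with siRNA-resistant receptor.
5. Measure uptake, surface transporter and total transporter individually, because degradation can stop while surface removal continues.
6. Obtain Q for normal and mutant protein in the double knockout and its add-back. Values that converge on knockout and separate on rescue show that the motif acts through the ligase. A normal protein that still outperforms the mutant supports a ligase-independent role.

Do not skip the last step because activity survived siRNA, even if the event in step 2 failed. With HIV-1 Vpu and tetherin, knockdown can spare activity that knockout can largely remove. That evidence covers few cell lines and varies between laboratories, so establish the answer in these myoblasts.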